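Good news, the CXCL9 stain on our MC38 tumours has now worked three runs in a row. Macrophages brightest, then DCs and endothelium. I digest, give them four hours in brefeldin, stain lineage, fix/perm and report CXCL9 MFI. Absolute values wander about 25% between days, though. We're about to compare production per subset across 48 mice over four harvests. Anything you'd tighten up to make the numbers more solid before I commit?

First, check that the signal reflects production. Staining after fix/perm also detects surface-bound chemokine, and endothelium in particular can display or take up CXCL9 made elsewhere. Run one pilot comparing freshly digested cells with four hours with and without brefeldin, plus matched aliquots stained for CXCL9 cold, before fix/perm. Accumulation with brefeldin supports synthesis, but check Cxcl9 transcript in each sorted subset before calling it a producer. If surface signal is negligible, keep your stain. Otherwise, run both stains throughout and compare total minus surface, each background-subtracted. This is approximate because fixation alters staining.

The 25% drift is ordinary. Balance groups across all four harvests and include harvest in the analysis. Use one antibody lot, fixed cell numbers and timings, bead-matched cytometer settings and a frozen reference aliquot each day. Adding brefeldin to the digest also limits early secretion, though it won't remove CXCL9 already bound.

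Report percentage positive and median intensity minus each subset's own FMO, since macrophage autofluorescence can inflate their ranking. Add counting beads so that you can weigh brightness against abundance.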